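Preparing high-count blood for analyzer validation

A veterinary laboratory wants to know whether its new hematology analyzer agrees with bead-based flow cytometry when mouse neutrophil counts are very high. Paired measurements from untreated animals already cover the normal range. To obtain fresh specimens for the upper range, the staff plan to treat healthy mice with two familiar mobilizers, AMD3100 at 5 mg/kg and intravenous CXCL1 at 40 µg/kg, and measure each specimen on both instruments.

The most consequential choice in this plan is the timing of the injections. Tolerance of each drug does not establish tolerance of the pair, and simultaneous administration at these doses can cause rapid death even in wild-type mice. Administer AMD3100 first and allow 20 minutes to pass before injecting CXCL1. This interval has been tolerated, while shorter gaps and the opposite order cannot be assumed safe.

The warning rests on little evidence, laboratories have had differing outcomes, and the risk to unirradiated animals is unknown. Begin, therefore, with a few mice and the intended routes. Agree on humane endpoints, observe without interruption after the second injection, and halt if distress appears.

Sample before treatment and hourly for three hours to find the best collection time. Because the two effects are roughly additive, plan for specimens at about 10 to 14 times the resting count. CXCL1 alone gives around eightfold, so the pair offers at most about a doubling. If a single agent covers the range to be validated, the second is unnecessary.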